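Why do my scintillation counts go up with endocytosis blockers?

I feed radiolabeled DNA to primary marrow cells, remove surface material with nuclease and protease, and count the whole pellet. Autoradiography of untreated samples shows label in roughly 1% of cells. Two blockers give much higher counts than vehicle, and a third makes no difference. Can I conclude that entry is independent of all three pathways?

Best answer: No, because a counter totals all the label, including any that entered through drug-damaged membranes and escaped digestion. With so few real uptakers, slight damage can bury complete inhibition.

In parallel tubes, use fluorescent DNA plus an exclusion dye. Your count ratio is inflated by approximately kd/f, with f the uptake fraction, d the newly dye-permeable fraction, and k their DNA load relative to real uptakers. Lower each dose until that falls well beneath the expected drop. Tolerance depends on cell type, and nobody should treat this reasoned check as validated, so confirm it microscopically.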